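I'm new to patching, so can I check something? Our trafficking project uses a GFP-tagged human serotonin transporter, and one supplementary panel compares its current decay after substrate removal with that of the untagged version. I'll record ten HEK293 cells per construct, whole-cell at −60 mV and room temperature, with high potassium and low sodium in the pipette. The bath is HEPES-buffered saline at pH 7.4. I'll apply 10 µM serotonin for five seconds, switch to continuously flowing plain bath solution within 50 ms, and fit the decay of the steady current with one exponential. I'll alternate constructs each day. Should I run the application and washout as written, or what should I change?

The first thing to compare is the speed of your solution change with the speed of the decay. After serotonin is removed, the transporter's steady current relaxes as it finishes its cycle and returns to facing outward, which takes hundreds of milliseconds at room temperature. An exchange completed within 50 ms is fast enough to resolve that. Your 10 µM is near saturation without being so excessive that clearing it should add a long delay, and continuous flow prevents it from lingering around the cell.

Serotonin building up inside and leaking back out could prolong the tail. However, it is overwhelmingly charged at pH 7.4 and crosses membranes poorly, the application lasts only five seconds, and the pipette dialyses the cell. High internal potassium and low sodium also favour substrate release and forward cycling, so there is little reason to expect a reservoir that controls your decay. Five seconds is still ample for reaching steady state.

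The currents will be small, but −60 mV provides a reasonable driving force without straining the seal. The brief peak at the start of application will be long gone by washout, and one exponential is a sensible description of a relaxation dominated by one slow step. The tag could change surface expression, but that should mainly change the amplitude rather than the time constant.

Alternating constructs each day spreads differences in temperature, cell condition and your improving technique across both groups. Ten cells each is reasonable for a supplementary comparison intended to reveal a substantial kinetic effect of the tag.

Run the application and washout as written. I am confident that five seconds of 10 µM serotonin, followed by your fast switch to flowing bath solution, will give a fair comparison of the two constructs.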